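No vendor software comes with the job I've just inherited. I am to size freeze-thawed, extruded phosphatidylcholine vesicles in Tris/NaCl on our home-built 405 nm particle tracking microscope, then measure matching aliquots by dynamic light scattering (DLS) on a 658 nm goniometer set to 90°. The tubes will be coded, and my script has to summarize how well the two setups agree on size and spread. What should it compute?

Home-built or not, this is nanoparticle tracking paired with DLS. It's tempting to code a thin-shell scattering correction so that both outputs are intensity-weighted. With these vesicles and optics, that gains little on the means and typically puts the relative variance around 40% below the DLS polydispersity index. My tubes would look more uniform than DLS says they are.

The effort belongs in estimating the counts. I'll acquire three 30 s videos per tube and reject short tracks, which inflate the spread. The script will start with a flat size distribution and refine it by iterative maximum likelihood. Each cycle will predict a mean squared displacement histogram and calculate chi-squared against the observed one, exiting when that value changes by less than 1%. The goniometer data will be three 1 min runs, fitted by cumulants.

For every coded tube, I'll print two pairs: the number-weighted mean with the DLS diameter, and the number-weighted variance over squared mean with the polydispersity index.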